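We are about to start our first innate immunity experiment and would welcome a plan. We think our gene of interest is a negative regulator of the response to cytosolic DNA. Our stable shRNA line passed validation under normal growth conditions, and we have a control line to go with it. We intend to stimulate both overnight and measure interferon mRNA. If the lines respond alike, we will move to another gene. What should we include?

Include an assay for your own gene in the very samples you harvest for interferon. An overnight stimulus can undo some or all of an shRNA's depletion, so your stopping rule could discard a real regulator. Steady expression in the control line offers no assurance against this.

Give both lines mock and DNA treatments. Normalize each Cq by subtracting the reference Cq, and test the line-by-treatment interaction for your gene and for interferon. Within each treatment, the share of target remaining is 2^−d, where d is the knockdown's normalized Cq minus the control's.

If that share rises toward 1 with DNA, keep the gene on your list even when the responses match. Switch to a knockout or a fast-acting inhibitor, and see whether overexpression weakens induction. A dose and time series may also reveal conditions where silencing lasts.

Published support for this rebound is thin and concerns only mRNA, so collect protein along the way. If the protein remains depleted throughout, consider saturation, bypass and redundancy before moving on.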